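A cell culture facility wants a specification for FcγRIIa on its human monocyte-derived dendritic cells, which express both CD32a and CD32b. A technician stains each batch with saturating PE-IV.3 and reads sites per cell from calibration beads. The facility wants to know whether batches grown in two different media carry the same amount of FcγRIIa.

**Why might the comparison mislead?** Saturating IV.3 also binds FcγRIIb (CD32b), so a change in IIb can resemble a change in IIa.

**What should the technician do?** After a validated Fc block, add unlabeled aglycosylated 2B6 at 10 µg/mL for about 15 minutes on ice, then IV.3 without washing. Every measurement tube needs this, because IIb can vary between batches.

**How is it checked?** Evidence across laboratories is mixed, so stain blood cells with and without 2B6. B cells should lose nearly all signal, and monocytes should keep theirs.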